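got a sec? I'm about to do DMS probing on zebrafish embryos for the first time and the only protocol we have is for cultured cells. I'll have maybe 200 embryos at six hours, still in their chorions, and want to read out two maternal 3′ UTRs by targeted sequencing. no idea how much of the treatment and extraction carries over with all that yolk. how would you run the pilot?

Most of the chemistry carries over, so I'd spend the pilot on dose. Split them into duplicate groups of 25 for untreated and roughly 0.5, 1 and 2% DMS, as starting guesses. Leave the chorions on, since DMS should cross them and naked gastrulae are fragile.

In a fume hood with DMS-suitable gloves, treat for five minutes at 28 °C with gentle mixing, in 1 mL of embryo medium containing about 200 mM HEPES, pH 8. Plain E3 will acidify. Quench with your usual cold beta-mercaptoethanol solution, wash twice, drain and homogenise thoroughly in 1 mL TRIzol.

That much yolk is manageable. Spin at 12,000 g for ten minutes before adding chloroform, then column-clean and DNase-treat the RNA. Expect a few micrograms per tube.

Use TGIRT or Marathon with gene-specific primers, since maternal transcripts are often deadenylated by then, and amplicons around 250 bases. Check both targets by RT-qPCR beforehand if you can, as many are largely gone by six hours and you may need four-hour embryos.

Choose the lowest dose giving reproducible mutation rates of about 2% at A and C, well above untreated. Include an rRNA amplicon as a control, and if that is also barely modified, dechorionate with pronase next time.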